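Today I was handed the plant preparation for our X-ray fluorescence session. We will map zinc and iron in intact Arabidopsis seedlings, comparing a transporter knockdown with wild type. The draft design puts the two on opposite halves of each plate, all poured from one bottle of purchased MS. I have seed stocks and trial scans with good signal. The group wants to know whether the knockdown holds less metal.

I should make the baseline MS from individual salts and grow both genotypes with 0, 50 and 100 µM added citrate at matched pH. Purchased MS can carry citrate, 50 µM in one product, although the standard recipe has none. It can reduce seedling iron and separate genotypes in zinc, and our scans would faithfully record that. Sharing a plate is no protection when genotypes respond differently. Evidence for this is limited, so I'll check whether our own knockdown-to-wild-type ratios shift with citrate. If so, I'll call the phenotype conditional.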